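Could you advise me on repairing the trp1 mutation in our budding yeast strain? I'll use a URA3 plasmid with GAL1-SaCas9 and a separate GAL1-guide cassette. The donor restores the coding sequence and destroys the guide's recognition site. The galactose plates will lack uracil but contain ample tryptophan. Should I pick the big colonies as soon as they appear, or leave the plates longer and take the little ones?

Most people would worry about the repaired gene being cut again, but your donor removes the target.

I'd look instead at using growth to choose cells when the procedure itself holds them back. Under those conditions, the cells that experience least of the procedure get ahead, however benign its intended result. When mammalian cells receive an editor with polyethylenimine, for instance, the edited fraction can fall over time, probably because the successfully edited cells also got the heaviest dose of that toxic reagent.

Your cells pay for nuclease expression and break repair, and with tryptophan supplied you can't count on the correction to compensate. Your two GAL1 promoters can also recombine, probably discarding part of the editing system while keeping URA3. Those cells would grow freely with trp1 unrepaired, so early picking would make a sound design look inefficient.

Take the little ones. On two-GAL1 plasmids, large colonies tend to be poorly edited even when the edit does no harm. Don't carry this habit over to single-GAL1 plasmids, where sizes also vary but have no known bearing on editing.

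Spread thinly enough that crowding doesn't set size, and allow four to five days at 30°C. Pick eight to twelve small, isolated colonies, plus several large ones if this vector is new to you. Smallness only improves the odds, so amplify from outside the donor arms and sequence to confirm the repair.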